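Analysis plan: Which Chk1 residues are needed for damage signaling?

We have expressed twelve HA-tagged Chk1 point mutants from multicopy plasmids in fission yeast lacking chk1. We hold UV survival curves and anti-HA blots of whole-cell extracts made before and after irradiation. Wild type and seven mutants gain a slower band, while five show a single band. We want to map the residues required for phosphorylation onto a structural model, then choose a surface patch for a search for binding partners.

Blots like these arise because phosphorylation slows a fraction of the Chk1 molecules. That fraction is smaller with multicopy expression than with an integrated gene, and a mutation can push it below detection. The wild-type shift shows only that wild-type levels are visible. Mapping all five single-band mutants as unphosphorylated could therefore select the wrong patch, so we will resolve them first.

1. We will prepare untreated and irradiated cultures of these mutants, wild type, S345A and empty vector. Cells will receive 100 J/m² on filters and recover in medium until wild-type phosphorylation is strong.
2. We will bead-beat in cold 10 mM sodium phosphate pH 7, 150 mM NaCl, 1% NP-40, 10 mM EDTA, 50 mM NaF and 2 mM DTT, with orthovanadate and protease inhibitors, then clear at low speed.
3. We will rotate 10 mg of protein in 500 µL with mouse anti-HA, titrated by Chk1 depletion, for one hour at 4°C. A second hour with 50 µL of protein A beads will follow.
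4. After three washes in lysis buffer, we will boil the beads for five minutes in 120 µL of 2× Laemmli buffer.
5. We will run two 55 µL portions on 8% gels, probing one blot for fission yeast Chk1 phospho-S345 and the other with rabbit anti-HA.

Any reproducible induced phospho-specific band will count as positive, as will the clear shifts already seen. A residue will enter the map as "no detectable S345 phosphorylation" only if that band is absent, recovery is comparable to wild type, wild type responds and both negative controls are blank. Poorly recovered mutants will remain unresolved, and the map will make no claim about other sites.

Because this procedure's false-negative rate is unknown, we will compare calls with the survival curves. A UV-resistant negative will prompt a review of sensitivity before we choose a patch.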